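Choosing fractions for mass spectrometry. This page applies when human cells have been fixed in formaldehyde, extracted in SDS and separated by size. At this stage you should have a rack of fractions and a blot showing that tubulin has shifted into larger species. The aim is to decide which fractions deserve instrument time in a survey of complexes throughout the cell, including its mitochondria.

The tubulin shift vouches only for the cytosol.

1. Blot a known complex from every compartment surveyed, counting the mitochondrial matrix separately, because complexes in or facing it can dissociate in SDS despite heavy fixation.
2. Divide apparent mass by monomer mass. Values near one across subunits suggest too few links, so assembled size cannot guide your selection.
3. Keep the late fractions, since 28S mitoribosome proteins and most Complex I proteins will probably be there.
4. Confirm losses against a native separation, as evidence beyond these two complexes is lacking.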